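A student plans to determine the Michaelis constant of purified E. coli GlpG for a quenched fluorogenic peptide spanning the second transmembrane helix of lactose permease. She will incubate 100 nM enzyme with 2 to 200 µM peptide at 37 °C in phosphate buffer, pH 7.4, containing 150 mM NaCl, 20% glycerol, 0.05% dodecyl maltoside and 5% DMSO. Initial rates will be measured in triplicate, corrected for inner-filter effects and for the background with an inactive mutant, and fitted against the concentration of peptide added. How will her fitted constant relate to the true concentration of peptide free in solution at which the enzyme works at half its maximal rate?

Michaelis–Menten analysis was developed for soluble substrates in a single phase, where the concentration added is essentially the concentration free. Depletion by the enzyme is negligible here, since 100 nM is only 5% of the lowest peptide concentration. A transmembrane helix, however, is poorly soluble in water and partitions strongly into detergent.

Dodecyl maltoside at 0.05% is about 1 mM. Its critical micelle concentration is about 0.17 mM in water and somewhat higher with glycerol and DMSO, leaving roughly 0.7 mM in micelles, or 5 to 7 µM micelles. For the added and free concentrations to agree, these would have to bind only a small fraction of the peptide. For such a hydrophobic sequence, most is likely to be bound, and 90 to 99% binding would produce a tenfold to hundredfold discrepancy. GlpG, itself in a micelle, responds mainly to the ratio of peptide to detergent.

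The micellar capacity is also limited. At 200 µM there would be roughly 30 peptides per original micelle, so altered mixed micelles or aggregation could flatten the curve without saturating the enzyme. Neither the inner-filter correction nor the inactive mutant addresses these effects.

The fitted constant will therefore be an apparent value, probably far above the free aqueous concentration at half-maximal rate, by a factor these data cannot supply. It should rise with added detergent. She should repeat the series at several detergent concentrations, check solubility, and express substrate as a mole fraction in the micellar phase. Obtaining the free concentration requires a separate partition measurement.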